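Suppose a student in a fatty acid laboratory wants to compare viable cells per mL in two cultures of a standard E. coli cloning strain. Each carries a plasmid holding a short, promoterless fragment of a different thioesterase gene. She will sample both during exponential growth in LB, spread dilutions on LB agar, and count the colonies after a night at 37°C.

**1. When can a next-morning count mislead in work on thioesterases?**

It can mislead when active enzymes make the cells overproduce fatty acids. Some such E. coli strains are said to add colonies for about five days on plates moved to room temperature after the first night, while a close relative finishes in two. Speed of appearance is no guide to their survival, so those strains should be recounted until their totals settle, and only then compared.

**2. Does that concern apply to her cultures?**

It does not. A short gene fragment without a promoter supplies no working thioesterase, so neither plasmid causes fatty acid overproduction. She is plating ordinary, actively growing cloning cells, which form visible colonies overnight on LB at 37°C.

**3. How should she get her answer?**

She should choose plates with about 30 to 300 colonies and divide each count by the volume plated in mL and by the dilution, expressed as a fraction. She can count the next morning and compare the two cultures as planned.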